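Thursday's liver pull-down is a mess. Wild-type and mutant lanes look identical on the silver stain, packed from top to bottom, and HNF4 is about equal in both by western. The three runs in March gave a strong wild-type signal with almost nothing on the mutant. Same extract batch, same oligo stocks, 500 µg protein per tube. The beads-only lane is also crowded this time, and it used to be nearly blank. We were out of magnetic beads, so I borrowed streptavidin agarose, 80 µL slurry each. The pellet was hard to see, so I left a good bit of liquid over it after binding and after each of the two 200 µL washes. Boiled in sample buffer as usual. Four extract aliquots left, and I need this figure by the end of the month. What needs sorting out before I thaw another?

Sort out the washing first. You probably boiled a good deal of leftover extract, which explains both the crowded beads-only lane and the equal HNF4. If 100 µL stayed in and above the pellet, two 200 µL washes would leave about a ninth of that unbound protein, roughly 10 µg from a 500 µL reaction. Protein sticking to the large agarose bed is the second suspect. The March runs give you little reason to doubt the extract or oligos.

The safest fix is to order the original magnetic beads today and repeat the March protocol. If they won't arrive in time, adapt the agarose:

- Use about 20 µL slurry, after checking that its capacity covers your oligo.
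- Wash five times with 1 mL of your March buffer, spinning at about 1,000 g for a minute and removing the liquid with a gel-loading tip. Better still, use empty mini spin columns with 500 µL washes, so there is no pellet to see.
- Preclear the extract for 30 minutes on DNA-free resin, and keep the competitor DNA as it was in March.
- Move the beads to a fresh tube at the last wash, leaving behind protein stuck to the walls.

Rehearse without using an aliquot. Put 500 µg of any spare lysate on DNA-free agarose, compare Thursday's handling with the new procedure, and silver stain the last washes and boiled beads. Protein in the last wash means you need more washing. A clean wash with dirty beads means adsorption, so block with BSA, include 0.1% NP-40, and try eluting with 0.5 to 1 M salt instead of boiling, desalting before the gel.

Once that lane is nearly blank, thaw one aliquot for wild type, mutant and beads only, saving the input and unbound fractions. If HNF4 is still equal despite a clean beads-only lane, anneal fresh duplexes and check the competitor before using any of the remaining three.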